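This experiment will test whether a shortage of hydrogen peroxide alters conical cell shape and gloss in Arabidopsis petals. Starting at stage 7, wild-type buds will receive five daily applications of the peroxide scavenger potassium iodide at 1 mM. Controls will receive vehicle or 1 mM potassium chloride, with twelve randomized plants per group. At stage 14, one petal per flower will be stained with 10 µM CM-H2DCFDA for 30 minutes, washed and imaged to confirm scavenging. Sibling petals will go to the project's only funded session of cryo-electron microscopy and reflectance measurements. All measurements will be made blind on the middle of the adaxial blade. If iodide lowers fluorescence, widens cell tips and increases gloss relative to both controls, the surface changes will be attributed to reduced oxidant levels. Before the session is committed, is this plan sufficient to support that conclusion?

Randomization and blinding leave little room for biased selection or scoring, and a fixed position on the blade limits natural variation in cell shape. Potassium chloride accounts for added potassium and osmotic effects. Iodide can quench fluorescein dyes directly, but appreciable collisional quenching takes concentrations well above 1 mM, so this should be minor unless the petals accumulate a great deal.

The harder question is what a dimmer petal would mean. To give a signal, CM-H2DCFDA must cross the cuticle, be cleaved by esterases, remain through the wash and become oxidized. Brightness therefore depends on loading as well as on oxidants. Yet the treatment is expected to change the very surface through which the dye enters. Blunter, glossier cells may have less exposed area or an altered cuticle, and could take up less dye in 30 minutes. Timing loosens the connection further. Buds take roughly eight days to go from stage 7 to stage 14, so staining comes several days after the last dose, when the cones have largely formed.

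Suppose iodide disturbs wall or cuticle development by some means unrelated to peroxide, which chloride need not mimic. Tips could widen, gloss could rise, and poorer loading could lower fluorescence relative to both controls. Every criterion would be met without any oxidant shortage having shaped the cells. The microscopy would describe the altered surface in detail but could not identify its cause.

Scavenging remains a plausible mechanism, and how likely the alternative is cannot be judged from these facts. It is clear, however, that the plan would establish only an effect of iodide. Nor can that effect be assumed to lower oxidants across the board. Limited experimental evidence indicates that several days of iodide can leave mature petals with a stronger superoxide signal despite a weaker peroxide signal. Nothing in the stated facts predicts this, and its mechanism and size are unsettled. Findings elsewhere differ, with iodide sometimes lowering superoxide in roots, so it is a possibility to test here. Since high oxidant levels can blunt the cones too, wider tips might reflect lost peroxide, added superoxide or both, and the planned dye would show only the loss.

Hold the session until a pilot has compared stage 14 petals from each group after 30 minutes in 40 µM dihydroethidium, using one gain chosen on the potentially brighter iodide petals. To address loading and timing, the same pilot should normalize CM-H2DCFDA to an oxidation-insensitive analogue at stages 12 and 14. Should the superoxide signal exceed that of the controls, the session can still show what iodide does to shape and gloss, but both oxidant measurements must be reported and a peroxide shortage cannot be named as the cause.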